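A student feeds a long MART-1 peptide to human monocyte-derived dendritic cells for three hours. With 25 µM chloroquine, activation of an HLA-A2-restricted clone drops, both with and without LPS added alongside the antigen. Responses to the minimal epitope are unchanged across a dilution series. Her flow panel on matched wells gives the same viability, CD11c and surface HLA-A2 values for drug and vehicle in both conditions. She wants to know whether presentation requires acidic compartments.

**When can a chloroquine result mislead?**

It can mislead when the drug lowers surface MHC-I. That loss could weaken responses to scarce processed antigen while a saturating peptide control stays normal.

**Does that apply here?**

No. Surface HLA-A2 was unchanged under the assay conditions, and even dilute peptide was presented normally.

**What should she conclude?**

She can take the usual reading, that the result supports acidification-dependent presentation of this long peptide with or without TLR4 stimulation. She should report inhibition for each condition as 100 × (1 − drug response/vehicle response), using background-subtracted responses.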